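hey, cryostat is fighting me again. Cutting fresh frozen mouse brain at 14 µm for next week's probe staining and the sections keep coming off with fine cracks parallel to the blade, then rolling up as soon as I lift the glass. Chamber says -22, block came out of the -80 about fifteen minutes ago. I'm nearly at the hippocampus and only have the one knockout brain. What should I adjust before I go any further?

Your block is most likely still too cold, which would explain both the cracks and the curling. Set the chamber to about -18, and the specimen head to -15 or -16 if it has its own control, then wait 20 to 30 minutes. Leave the brain mounted so you keep your cutting plane.

Meanwhile, move to a fresh stretch of blade, clean the anti-roll glass, and tighten the blade and chuck clamps. Test on a spare brain if you have one, or take just two or three sections ahead of the hippocampus. Back the block off before that first cut, because it expands as it warms, and use a slow, even stroke.

If the cracks lessen but persist, go another two degrees warmer. If sections wrinkle or smear, you've overshot. Evenly spaced lines that ignore temperature mean vibration, so check that the block is firmly frozen to the chuck, then check the blade angle.

If intact sections still curl, set the glass edge parallel to and barely beyond the blade edge. Leave each section under it for a few seconds, lift slowly while holding the edge with a chilled brush, and pick up straight away on a room temperature slide. Get two good sections in a row before advancing, and keep the imperfect ones for testing your probe conditions.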